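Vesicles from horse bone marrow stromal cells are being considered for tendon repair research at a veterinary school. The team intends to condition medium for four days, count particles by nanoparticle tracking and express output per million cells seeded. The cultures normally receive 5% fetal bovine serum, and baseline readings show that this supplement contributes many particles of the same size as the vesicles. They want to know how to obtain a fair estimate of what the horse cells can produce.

Let B be the count in identically processed cell-free medium and C the count in conditioned medium. With an average of N cells releasing q particles daily for t days, C − B ≈ qNt. This difference estimates yield, while C/B indicates purity.

A fair estimate requires lowering B without disturbing N or q. Ultrafiltering serum at 100 kDa lowers B but sacrifices most protein, growth factors included. Living cells may then multiply slowly, even with 10% serum, and dividing by cells seeded makes that look like poor secretion.

Precipitation with polyethylene glycol (PEG) offers similar clearance with several times more protein left. Combine four volumes of serum with one of sterile 50% w/v PEG 6000. Chill overnight at 4°C, pellet at 1,500 × g for 30 minutes, and add the sterile-filtered supernatant to medium at 5%.

The protocol's evidence is too limited to assume it suits horse cells. Check N directly over four days against 4% untreated serum, the equivalent dose. Whether residual PEG changes q is unknown, and tendon assays should include both PEG alone and the cell-free preparation.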